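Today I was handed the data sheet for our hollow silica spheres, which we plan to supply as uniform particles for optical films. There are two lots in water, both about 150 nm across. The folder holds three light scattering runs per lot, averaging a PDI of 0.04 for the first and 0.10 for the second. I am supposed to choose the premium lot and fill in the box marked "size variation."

My first impulse is to pick lot one and enter √0.04, or 20%. But what would I be promising? The instrument infers PDI from a slight bend in a decay dominated by bright, large particles. A few clumps could be penalizing lot two, while small solid beads could be hiding in lot one. I cannot yet call either narrow or trust their order.

I need electron micrographs of both first, to see whether everything is hollow and separate. Then I will request small-angle X-ray scattering on dilute samples, extending below q ≈ π/R for the mid-shell radius R. I will fit a hollow shell model with separate spreads for radius and wall thickness, including instrumental smearing so that I do not mistake it for real variation. The radius standard deviation divided by the mean goes in the box and decides the grade.

I do not know how far PDI errs for this silica, and comparing it with those fits will tell me. For today, the draft gets z-averages, PDIs and the words "uniformity not yet established."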